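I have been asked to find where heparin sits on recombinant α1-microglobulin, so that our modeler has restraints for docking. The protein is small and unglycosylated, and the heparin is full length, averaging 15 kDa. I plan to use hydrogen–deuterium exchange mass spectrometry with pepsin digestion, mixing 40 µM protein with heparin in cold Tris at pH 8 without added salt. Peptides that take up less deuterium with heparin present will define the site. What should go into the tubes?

My instinct is to saturate the protein, but that could cost me the map. Even one chain per protein can make everything look protected and wreck the peptide spectra. In low salt, this protein already shows widespread protection at two proteins per chain, and coverage drops most where protection is strong. Those are the very regions the modeler needs.

The choice that matters most is therefore to put the protein in excess. At five proteins per chain, coverage is better and protection is localized, with the main regions taking up about a third to a half less deuterium at 30 seconds. If each chain holds several proteins, as is probable, that would explain why so little heparin is enough. Results vary from lab to lab, so I will build in my own check.

1. I will calculate heparin in mg/mL as protein in µM times chain mass in kDa, divided by 1000 times the number of proteins per chain. For 5:1, that is 40 × 15 / 5000, or 0.12 mg/mL.
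2. I will also prepare 2:1 at 0.30 mg/mL, 1:1 at 0.60 mg/mL, and protein alone.
3. I will label replicates of each for 30 seconds, then quench and digest them identically.
4. I will label extra protein alone and give it the matching heparin dose only at the quench. If that control deteriorates, heparin is interfering after labeling, and removing it before digestion is worth a try.
5. I will compare coverage and uptake across all the samples, noting where peptides go missing.

Should nothing be protected, I will confirm binding by a size-exclusion shift in the labeling buffer before raising the heparin. Should 1:1 give a confined footprint with good coverage, I can keep a conventional ratio. Otherwise, I will work at 5:1, titrate from there, and draw the restraints from the 30-second map.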